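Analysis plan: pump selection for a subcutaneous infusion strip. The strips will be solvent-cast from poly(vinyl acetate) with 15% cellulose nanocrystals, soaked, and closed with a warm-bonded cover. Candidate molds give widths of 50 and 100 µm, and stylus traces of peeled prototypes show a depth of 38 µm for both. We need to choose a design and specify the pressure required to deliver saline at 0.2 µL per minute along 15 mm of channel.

Prototype depths will not be used, because cast-only channels lose half to three quarters of their depth during soaking and bonding. To preserve shape, we will press each dried film on its mold at 90 °C for one hour before demolding. We will choose the 50 µm width, since even pressed 100 µm channels can collapse once implanted. Height h will come from bonded cross-sections. Pressure will be estimated as ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow Q and width w, and checked on the bench because the estimate is rough for deformed channels.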